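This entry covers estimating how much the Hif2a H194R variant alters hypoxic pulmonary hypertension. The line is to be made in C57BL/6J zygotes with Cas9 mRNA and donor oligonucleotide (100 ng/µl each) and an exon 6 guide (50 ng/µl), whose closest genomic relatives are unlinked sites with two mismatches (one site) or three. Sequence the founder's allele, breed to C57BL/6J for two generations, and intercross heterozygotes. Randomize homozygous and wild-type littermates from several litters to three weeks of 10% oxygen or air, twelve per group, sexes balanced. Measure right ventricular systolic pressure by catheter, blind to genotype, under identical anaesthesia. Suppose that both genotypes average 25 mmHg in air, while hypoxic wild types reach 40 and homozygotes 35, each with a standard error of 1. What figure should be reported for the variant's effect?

Let's start with what separates our homozygotes from their wild-type littermates besides H194R. Cas9 could have cut elsewhere, most plausibly at the two-mismatch site. To mislead us, that mutation would have to arise, survive two backcrosses, affect pulmonary pressure and end up concentrated in one genotype. A heterozygous founder mutation has roughly a one-in-four chance of reaching a given second-generation animal without selection. More importantly, the candidate sites are unlinked, so any survivor segregates independently of Hif2a in the intercross. Across several litters it would mostly add scatter, and it would need both a large effect and a chance imbalance to create 5 mmHg. We can reasonably set that aside.

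Next we ask whether anaesthesia cancels, since it can lower the measured pressure. Both genotypes receive the same regimen, and their identical values in air argue against a general difference in sensitivity. We would need an extra depression of about 5 mmHg confined to hypoxic homozygotes, and nothing here suggests one.

Now we subtract. Wild types rise by 15 mmHg and homozygotes by 10, so the genotype-by-oxygen interaction is −5 mmHg. Four independent means, each with a standard error of 1, give that contrast a standard error of 2.

We should report that homozygous H194R reduces the hypoxia-induced rise in right ventricular systolic pressure by 5 mmHg, with a 95% confidence interval of roughly 1 to 9 mmHg. That is about one-third of the wild-type response, although the fraction is imprecise.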